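A catalyst brought in for one task may act on anything resembling its target, making products that are mistaken for the intended one.

Crystallographers, for example, fuse peptides to the protein 14-3-3 and add a kinase so that the phosphorylated peptide will bind. Sometimes the linker binds instead, probably because it carries a similar site that also gets phosphorylated. A blurry map can conceal the exchange.

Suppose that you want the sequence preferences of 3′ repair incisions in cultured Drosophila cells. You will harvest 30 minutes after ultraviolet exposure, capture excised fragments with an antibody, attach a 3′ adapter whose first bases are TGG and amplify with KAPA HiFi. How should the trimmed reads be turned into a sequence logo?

This plan likewise depends on selective recognition during preparation, so a chance resemblance could put unintended products into the results.

- The kinase corresponds to the polymerase with its primer.
- The peptide corresponds to the adapter.
- The linker site corresponds to TGG in a fragment that missed ligation.
- The plausible map corresponds to a perfect alignment.

KAPA HiFi can amplify such adapterless fragments, probably through mispriming. Their TGG is trimmed away, which pulls the end toward the lesion and puts TGG in the logo's downstream flank. Whether this matters in your fly libraries needs checking.

1. Extend alignments three bases past the 3′ end, on the correct strand.
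2. Compare TGG frequency at each read length with that expected from fly background composition.
3. If there is no enrichment, keep the reads.
4. Otherwise, remove TGG-followed reads of all lengths, and treat background sites the same way before drawing the logo.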